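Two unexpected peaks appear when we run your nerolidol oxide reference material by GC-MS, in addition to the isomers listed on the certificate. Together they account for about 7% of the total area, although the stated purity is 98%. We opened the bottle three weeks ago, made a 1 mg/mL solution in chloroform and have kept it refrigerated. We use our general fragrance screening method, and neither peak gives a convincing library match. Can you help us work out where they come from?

The likeliest source is breakdown in the chloroform or the GC inlet, although we can't yet exclude the material itself.

1. Prepare a fresh solution in hexane and run it beside the old one and both solvent blanks. Chloroform can develop acid that attacks terpene oxides even when refrigerated. If only the old solution shows the peaks, switch solvents. Peaks in a blank indicate contamination.
2. If both solutions show them, fit a clean, deactivated, wool-free liner and lower the inlet to 180 to 200 °C, using a 50:1 split. A smaller percentage points to dehydration or rearrangement during injection.
3. If they remain near 7%, send us the lot number, method, chromatograms and spectra so we can compare them with the certification data and assess a replacement.

Meanwhile, avoid calibrating with the chloroform solution.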